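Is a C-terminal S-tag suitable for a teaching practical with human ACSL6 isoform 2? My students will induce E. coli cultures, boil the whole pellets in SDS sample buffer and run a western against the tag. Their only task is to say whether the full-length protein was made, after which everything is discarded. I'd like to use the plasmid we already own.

**Best answer:** Yes, it suits that job. The tag becomes a concern when you measure activity: in E. coli membranes, this fusion is roughly tenfold less active than the N-terminal hexahistidine version. Results differ between labs, so anyone doing kinetics should check against untagged enzyme. Your students boil everything and ask only about length, which catalytic activity has no bearing on. A C-terminal tag actually helps, since a band of the expected size shows that translation reached the end. Include an empty-vector lane and a size ladder, and use the plasmid you have.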